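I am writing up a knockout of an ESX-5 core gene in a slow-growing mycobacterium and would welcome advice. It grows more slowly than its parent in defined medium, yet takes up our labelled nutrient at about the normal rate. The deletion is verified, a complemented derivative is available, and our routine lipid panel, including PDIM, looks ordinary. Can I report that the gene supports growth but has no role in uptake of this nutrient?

Neither claim is secure yet. These knockouts usually survive only with a permeable outer membrane, so isolating one favours unrelated leaks that could conceal an uptake defect. Cells with ordinary PDIM can leak too.

Measure the barrier using ampicillin plus clavulanic acid, which must cross it to act. Prepare soft-agar lawns of the exact parent, knockout and complemented derivative together, at least in triplicate. Start with 200 µg ampicillin and 25 µg clavulanic acid per disc. That dose comes from M. marinum, so check that it distinguishes your parent from a PDIM-deficient or MspA-expressing control. When the lawns fill in, calculate each clear area as π × (diameter/2)² and judge differences against replicate variation.

If both derivatives are hypersensitive, verify that complementation restored PE_PGRS secretion. If it did, suspect the background, report only phenotypes that complementation reverses in that background, and leave the uptake question open. If both match the parent, they pass, but recheck that the gene is inactive. Hypersensitivity in the knockout alone would, unexpectedly, implicate the gene itself.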